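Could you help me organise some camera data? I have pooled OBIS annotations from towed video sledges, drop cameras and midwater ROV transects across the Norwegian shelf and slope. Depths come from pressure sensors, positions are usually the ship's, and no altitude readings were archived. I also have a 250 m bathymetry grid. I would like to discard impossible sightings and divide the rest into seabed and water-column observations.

A camera on the seabed is already at the greatest possible depth, so a slight error in position or bathymetry can put it underground. Deleting such sightings could cost about half of those with depths, mainly on the shelf, leaving only a few percent benthic. Findings elsewhere are mixed, so measure this on a random sample of your annotations first.

Begin by excluding sightings deeper than 500 m that plot inshore of the 500 m contour. Expect very few. Report that number on its own.

Next, find d = camera depth − grid depth, both positive downward, and set t from the stated depth accuracy. Sightings are in the water column if d < −t, on the bottom if |d| ≤ t, and flagged if d > t. Hold flagged sightings out of the split without erasing them. Count those lacking a pixel separately, and zone depthless ones by position for coverage.

Finally, map flags by dive and provider, vary t, and check whether attached sponges actually come out as benthic.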